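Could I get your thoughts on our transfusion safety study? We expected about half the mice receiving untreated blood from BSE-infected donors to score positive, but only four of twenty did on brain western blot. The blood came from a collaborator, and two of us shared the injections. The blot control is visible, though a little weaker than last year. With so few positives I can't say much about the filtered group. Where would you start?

I'd start by retesting the tissue you already have, because brain blots can miss infected animals and your weaker control hints at lost sensitivity. Four of twenty has a 95% confidence interval of about 6 to 44%, so chance alone is unlikely if the expected half was well founded.

- My first bet is infection below the blot's detection limit. Run a dilution series of a fresh control aliquot beside the current one. If only the current one is weak, it has deteriorated. If both are, check the antibody, substrate, transfer and proteinase K lot. Then retest brains and spleens with phosphotungstate precipitation or PMCA, since spleen can be positive well before brain.
- Transfused BSE or vCJD blood can cause disease those retests may miss, with PrP deposits only in the spinal cord, or brain lesions without detectable abnormal PrP. Check records for limb or tail weakness, and fix cord at three levels from all remaining mice, even healthy ones.
- The blood may have carried less infectivity than expected, as titres are low and vary between donors. Ask your collaborator about donor confirmation, disease stage, processing and storage, and whether the 50% estimate came from comparable material. Positives clustering by donor or batch would point here.
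- Some mice may have died or been culled too early. Compare their time since injection with that of the positives, and account for early losses separately.
- Delivery may have differed, since tail vein injections are easy to partly miss. Split the results by operator and day and check the notes, though four positives will only reveal a gross difference.

The records take an afternoon and the control blot a couple of days, so do those before using precious tissue. Then retest both arms and age-matched negative controls together, blinded, with the definition of a positive fixed beforehand. Include histology and PrP immunohistochemistry on any fixed brain and cord. Compare arms by blot alone, then by any abnormal PrP, then adding suspected cases with unexplained signs or lesions, since a filter might change the presentation and look more protective than it is.

If it stays at four, report the filter comparison as inconclusive. Even none of twenty in the filtered group would give a two-sided Fisher's p of about 0.11. PMCA on retained blood from before and after filtration could add evidence of removal, and I'd size any repeat around a 20% transmission rate, balancing donors and operators across arms.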